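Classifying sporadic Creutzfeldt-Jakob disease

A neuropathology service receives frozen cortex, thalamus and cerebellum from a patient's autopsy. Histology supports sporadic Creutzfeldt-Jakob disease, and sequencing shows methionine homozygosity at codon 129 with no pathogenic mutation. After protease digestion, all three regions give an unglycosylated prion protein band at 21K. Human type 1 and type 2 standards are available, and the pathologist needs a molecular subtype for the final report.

The natural first step is to match the band against the standards, and here that is correct. Digest samples and standards under the same conditions and run them together. Assign type 1 to a band at about 21K and type 2 to one at about 19K. Inspect each region for a doublet, since the types can coexist, and then combine the type with the genotype and histology. This case is reported as MM1.

More caution is needed when the blotted brain belongs to an experimental recipient, whose own biology can change the pattern. Goat BSE, for example, normally gives 19K but produces 21K in some rodents, and mouse lines sharing a PrP sequence need not agree. Identification then rests on individual blots together with transmission efficiency, which for BSE is lower in ovine VRQ mice than in both ARQ and bovine PrP mice.

The autopsy tissue has passed through no recipient. Its bands are those formed in the patient, on which the classification is defined, so transmission work is unnecessary.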